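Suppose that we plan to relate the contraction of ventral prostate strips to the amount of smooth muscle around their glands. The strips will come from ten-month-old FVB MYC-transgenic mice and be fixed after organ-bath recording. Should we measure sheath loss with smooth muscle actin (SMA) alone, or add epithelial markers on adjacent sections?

A change occurring early in a progression misleads when it stands in for a later one, as when a single moult in hormone-deficient fly larvae is taken for full rescue. Sheath loss overstates invasion in just this way, because cribriform lesions shed muscle while keeping basal cells. Proving invasion takes infiltration and complete loss of keratin 5 or p63. Nuclei are no substitute, since microinvasion from these lesions is less atypical than earlier intraepithelial neoplasia.

Here, however, muscle is itself the quantity wanted, and no later event is inferred from its absence. Use SMA alone. Measure the stained area and the fraction of each gland's perimeter covered, and compare these with the force recorded from that strip.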